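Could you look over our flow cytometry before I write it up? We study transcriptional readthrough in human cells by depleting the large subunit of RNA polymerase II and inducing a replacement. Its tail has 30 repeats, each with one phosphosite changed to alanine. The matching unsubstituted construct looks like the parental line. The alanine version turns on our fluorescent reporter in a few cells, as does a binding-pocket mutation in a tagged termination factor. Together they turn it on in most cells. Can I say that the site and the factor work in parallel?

Calling these pathways parallel could split one pathway in two. The human tail has 52 repeats, so your double mutant carries a third mutation, the loss of 22 repeats. That loss can be silent in the control, leave the alanine phenotype unchanged, and still turn epistasis into strong synergy. Hold the claim until you have tested the double mutant with 52 repeats.

1. Synthesize a native-length tail with the site substituted wherever it occurs. Install it at the endogenous locus, using a conditional arrangement if cells cannot tolerate it permanently.

2. Assemble eight lines with the same expression arrangement: 30 or 52 repeats, intact or substituted sites, and normal or mutant factor. The short, unsubstituted tail with the mutant factor shows whether shortening alone drives the interaction.

3. Measure independent clones using fixed gates. At each length, call the single-mutant positive fractions a and b. With negligible background, independence predicts a + b − ab, and epistasis predicts about max(a, b). These lie close together when positives are rare, so report uncertainty across biological replicates.

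4. Assign the pathway from the 52-repeat lines. Epistasis there supports a shared pathway, especially with binding evidence. Synergy only at 30 repeats means that length buffers the combined defect. Synergy at both lengths makes separate contributions more plausible, although partial-function alleles in one pathway can also synergize.

5. Test the short, unsubstituted tail in a background with weakened termination to expose hidden effects. Deleting the whole tail cannot substitute, because deletion and shortening can behave differently.

6. Score a second phenotype, such as growth, and pair the tagged wild-type factor with every tail. A tag can itself produce an apparent double-mutant defect.

The evidence for this reversal comes from one yeast protein pair, and its frequency and mechanism are unknown. Your 52-repeat lines will show whether it happens here.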